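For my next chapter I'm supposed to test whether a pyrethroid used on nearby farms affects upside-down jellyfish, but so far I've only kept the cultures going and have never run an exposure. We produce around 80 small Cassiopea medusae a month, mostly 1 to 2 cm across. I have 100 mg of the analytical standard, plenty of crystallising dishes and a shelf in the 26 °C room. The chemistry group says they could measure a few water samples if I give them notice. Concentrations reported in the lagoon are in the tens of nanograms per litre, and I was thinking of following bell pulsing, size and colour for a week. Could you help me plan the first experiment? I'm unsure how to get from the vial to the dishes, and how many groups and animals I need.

Start with a seven-day range-finder using 42 medusae: seawater, a solvent control, and 1, 10, 100, 1,000 and 10,000 ng/L, with six animals each. Keep one per glass dish in 100 mL, randomising sizes and shelf positions. Check your compound's solubility, as the top dose may exceed it.

In a fume hood, dissolve 10 mg in 10 mL of acetone for a 1 mg/mL stock, then make four serial tenfold dilutions in acetone. Adding 10 µL of each stock to a litre of seawater gives your five concentrations, and the solvent control gets 10 µL of acetone per litre. Store stocks in amber glass in a spark-free freezer.

Pyrethroids stick to surfaces, so condition dishes overnight with their solutions and renew daily. Cover with glass, provide your usual culture lighting, and feed Artemia a couple of hours before renewal. Collect used solutions as pesticide waste.

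Film pulsing for a minute before dosing, a few hours afterwards, then daily before handling. Photograph relaxed bells with a scale and colour card on days 0 and 7.

Book the chemists now for fresh and 24-hour samples at 100 and 10,000 ng/L, plus a control, and ask what volume they need. Rehearse for two days with just the controls, then use the range-finder to choose closer doses with ten animals each next month.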